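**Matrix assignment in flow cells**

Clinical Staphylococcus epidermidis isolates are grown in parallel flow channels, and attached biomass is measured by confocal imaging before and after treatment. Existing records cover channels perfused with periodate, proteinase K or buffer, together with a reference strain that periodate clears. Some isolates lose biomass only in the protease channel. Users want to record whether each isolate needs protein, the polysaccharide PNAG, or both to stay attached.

1. Add a channel treated with PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C). Periodate can leave PNAG-dependent biofilm standing, even while clearing the reference.
2. Compare biomass loss against buffer channels at identical flow, because shear also removes cells.
3. Score reproducible dispersin B detachment as PNAG dependence, whatever periodate did. If protease also works, score the matrix as mixed, since both components can be necessary.
4. Keep a periodate channel and look for disagreement with dispersin B. Experience varies between laboratories, and some find no resistance, so verify it locally.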